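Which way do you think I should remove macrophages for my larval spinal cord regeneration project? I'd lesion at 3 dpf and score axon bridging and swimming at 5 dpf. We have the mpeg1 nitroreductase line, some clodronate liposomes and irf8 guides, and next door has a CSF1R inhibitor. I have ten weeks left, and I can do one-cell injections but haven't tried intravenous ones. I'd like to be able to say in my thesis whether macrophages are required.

I'd use the irf8 guides. They suit your injection skills, and irf8 loss removes macrophages throughout your window without drug exposure. Inject about 1 nl of Cas9 protein complexed with two or three guides into mpeg1 reporter embryos, alongside control-guide siblings.

- Spend two weeks validating editing and depletion. F0 fish vary, so screen before lesioning and count macrophages at the wound afterwards.
- Use the next four for three independent clutches, aiming for 20 to 30 larvae per group, scored blind. Include unlesioned groups to catch baseline swimming defects.
- Then confirm with nitroreductase, which is also your fallback if the guides fail. Start with 5 mM metronidazole from 2 dpf, refreshed daily and kept dark, with treated nontransgenic and untreated transgenic controls.

That second method matters because irf8 loss also increases neutrophils, which could impair regeneration themselves. I'd skip clodronate, since learning intravenous injection costs time, and the inhibitor, which may deplete peripheral macrophages incompletely.

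Both chosen methods also remove microglia, so if they agree, write that macrophages and/or microglia are required for normal regeneration by two days after injury. Note in your discussion that nitroreductase may also kill other larval cells that express mpeg1, such as dendritic-like and NK-like cells. Fish lacking irf8 regenerate poorly, so expect reduced bridging, and check depletion carefully before trusting a negative result.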